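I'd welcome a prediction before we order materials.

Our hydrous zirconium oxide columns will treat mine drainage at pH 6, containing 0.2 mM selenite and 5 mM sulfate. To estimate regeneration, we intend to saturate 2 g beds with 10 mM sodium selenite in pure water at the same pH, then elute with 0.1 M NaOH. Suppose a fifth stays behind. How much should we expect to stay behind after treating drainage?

You would be treating resistance to elution as a property of the solid, when it may belong to the loading history. A crowded surface with no rival solute can form attachments that seldom arise in a dilute mixture. Your test has fifty times the drainage's selenite and none of its sulfate, so that fifth might overstate the loss and make a reusable bed look disposable.

Iodate behaves this way on the same oxide. Its alkali-resistant residue appears after concentrated pure loading and mostly vanishes with more dilute, sulfate-bearing feed, plausibly because sulfate contests the irreversible sites. Neither the fraction nor the amount per gram transfers. Selenite binds strongly and may be less affected, so I can't give you a number.

To get one, run drainage through a fresh bed until outlet selenite settles at the inlet value. Calculate uptake from all the fractions, rinse briefly, and elute with 0.1 M NaOH until release is negligible. Check any deficit by measuring selenium on the solid, and plan around that recovery.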